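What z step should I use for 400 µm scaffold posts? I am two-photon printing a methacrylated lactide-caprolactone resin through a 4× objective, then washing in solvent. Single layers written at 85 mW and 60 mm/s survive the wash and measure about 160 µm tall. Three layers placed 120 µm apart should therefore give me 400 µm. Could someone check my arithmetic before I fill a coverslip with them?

Best answer: The sum is right, but those posts may develop short, bent or not at all. Single-layer height can overstate the usable step about fivefold. Probably only each voxel's core cures firmly, so your overlaps would be weak material that yields in solvent.

Let developed stacks decide. Print 100 × 100 × 400 µm blocks at steps of 10–100 µm, in 10 µm increments, using several powers and speeds that single layers survive. Keep your production hatch, glass treatment and wash. Image them from the side, note their shape, and plot measured height over design height against step. Take the widest step that reliably gives intact blocks with a ratio near one.

If blocks are stunted or missing, tighten the step first, because neither extra power nor slower scanning is likely to mend them. Intact but overly tall blocks suggest overcuring. Recover time by scanning faster, and compare the real posts before and after washing.

The fivefold figure rests on one resin and objective, so use it only to guide your search.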